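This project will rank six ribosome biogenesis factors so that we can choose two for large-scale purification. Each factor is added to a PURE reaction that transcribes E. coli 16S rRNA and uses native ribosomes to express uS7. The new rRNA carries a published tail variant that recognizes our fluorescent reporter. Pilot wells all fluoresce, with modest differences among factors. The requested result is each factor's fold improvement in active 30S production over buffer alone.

The ranking depends on knowing which subunits made the fluorescence. Any contribution from native ribosomes compresses fold improvements, and a factor that changes native translation could be mistaken for one that changes assembly.

**Reporter qualification comes first.** Published orthogonal Shine–Dalgarno (SD) sites behave inconsistently across labs, leaking anywhere from undetectably to about 10% of normal expression. We will run candidate and normal reporters with native and engineered subunits separately, including a blank without 16S. Leak is native candidate output divided by native normal output. Discrimination is matched-subunit candidate output divided by native candidate output.

**A leaking pair will be reconsidered.** We will try the pyrimidine-rich complement of the standard strong SD, together with the complement of the native anti-SD, checking antiparallel pairing and spacing to the start codon. This can bring leak down to background, near 2%. Support is narrow, and some cytosine-rich sites translate well, so it must pass the same test with our leader. Low leak and high discrimination will outweigh brightness. Only native ribosomes need to be selective, so engineered subunits may read other messages.

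**Assembly conditions will be fixed.** The uS7 gene keeps its normal SD. Reactions will contain 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein, including bS1, on which the complemented pair depends. Templates will be 20 nM for 16S, 2 nM for reporter and 4 nM for uS7. Because uS7 binds early, it will be expressed for two hours before rRNA transcription starts. We will read fluorescence for four hours at 37 °C.

**Controls will precede ranking.** For every factor, omitting the 16S template must give background. We will also omit the uS7 template, remembering that this relieves competition for resources. Fold improvement will be fluorescence with the factor divided by fluorescence with buffer, after subtracting each condition's own control lacking the 16S template.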